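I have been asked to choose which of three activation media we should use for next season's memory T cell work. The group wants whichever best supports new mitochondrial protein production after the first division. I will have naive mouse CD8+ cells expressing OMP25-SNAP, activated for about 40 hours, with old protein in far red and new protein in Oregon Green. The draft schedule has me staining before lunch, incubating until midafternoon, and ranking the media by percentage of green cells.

What would win that ranking? Essentially every live, once-divided cell in this system starts out green. After two hours or more at 37°C, those with little old label have lost the new label through autophagy. I could end up recommending a medium for its slow turnover while telling everyone it improves production. I need the measurement before that wait, and I should compare intensity, since percent positive will probably be near its ceiling.

I'll load a division tracker before activation and give 3 µM SNAP-Cell 647-SiR at about 16 hours. The following day I'll use 5 µM SNAP-Cell Block, leave exactly 60 minutes for synthesis in each medium, and add 5 µM SNAP-Cell Oregon Green. All three reagents get 30 minutes at 37°C and a wash afterward.

Each medium needs tag-negative and freshly blocked tubes. I want my samples clearly above both at the start, and I'll try more washes or less dye if they aren't. I'll finish washing at 4°C and use an ice bucket to be cautious. Above all, I need the cytometer free right then. My gates will be live cells, one division, and high or low old label.

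Could I settle for the standard half-hour washout? Immediate reading isn't established as more accurate, but the bias between subsets at half an hour is uncertain, so I won't build the ranking on it.

Turnover gets its own column. Spare aliquots go straight to 37°C with vehicle or 20 nM bafilomycin A for 30 and 60 minutes. A two-hour pair with and without 1 µM CCCP is my positive control for loss. I'll take S(t) as each subset's median minus the time-matched tag-negative median, and retention as S(t)/S(0). Improved retention with bafilomycin, even if incomplete, indicates lysosomal loss.

I'll recommend the medium on S(0) and move the cytometer booking to before lunch.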